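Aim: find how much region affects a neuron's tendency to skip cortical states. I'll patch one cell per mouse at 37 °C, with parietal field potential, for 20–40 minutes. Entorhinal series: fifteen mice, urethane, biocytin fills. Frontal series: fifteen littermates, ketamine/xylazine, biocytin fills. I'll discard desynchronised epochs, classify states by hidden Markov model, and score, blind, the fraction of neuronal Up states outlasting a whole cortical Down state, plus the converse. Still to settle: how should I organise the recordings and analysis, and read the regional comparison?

Record both regions under the same anaesthetic. As planned, every entorhinal cell gets urethane and every frontal cell gets ketamine/xylazine, so a difference in skipping cannot be assigned to region. Use urethane throughout, randomise littermates to region and interleave the recordings.

Ordinary variation in anaesthetic depth between mice would mostly add scatter, but this difference is systematic and acts directly on the measurement. Ketamine/xylazine generally gives a faster, more regular slow oscillation than urethane, and a shorter cortical Down state is easier for a neuronal Up state to outlast. Ketamine also blocks NMDA receptors, which help sustain depolarisation, and so could reduce persistence. These effects can oppose each other, leaving even the direction of the bias uncertain. Discarding desynchronised epochs and scoring blind remove neither, and matching state durations would leave the receptor effect.

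For analysis, apply the same classification settings to both regions, confirm location and layer from the fills, and calculate both skipping fractions for each cell, with the mouse as the unit. Report the regional differences with confidence intervals, and compare parietal Up and Down durations to confirm that the groups saw similar rhythms. If both drugs are of interest, record both regions under each, accepting only seven or eight mice per combination.

With a shared drug, the result estimates the regional effect under that anaesthetic. Any data already collected under the original plan should be described as two separate series.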